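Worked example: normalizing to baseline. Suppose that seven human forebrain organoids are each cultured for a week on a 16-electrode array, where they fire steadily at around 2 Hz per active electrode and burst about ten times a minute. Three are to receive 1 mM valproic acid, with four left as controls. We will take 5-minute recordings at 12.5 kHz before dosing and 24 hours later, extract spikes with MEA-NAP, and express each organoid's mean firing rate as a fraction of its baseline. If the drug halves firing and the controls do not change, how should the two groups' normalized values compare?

Dividing by baseline removes whatever stays constant for an organoid, such as its size and electrode coverage, so the thing to check is whether anything besides firing differs between the two recordings.

One candidate is sampling, since five minutes could catch an unusually busy or quiet spell, and that error would not cancel between days. Your baseline should contain about 600 spikes per active electrode and 50 bursts. Even if we treat each burst as a single random event, the uncertainty is roughly 14% per recording and 20–25% per ratio, or roughly 10–15% for a group mean. Regular bursting would do better. Hiding a halving would take large swings in activity over many minutes, which your steadily firing organoids do not show. Equal recording lengths also keep any dependence on duration alike on both days.

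Another is that the electrodes being averaged could change. If the mean includes only active electrodes, those that drop below the cutoff leave the denominator, making the reduction look smaller. However, a fall from 2 Hz to 1 Hz leaves a typical electrode well above the usual cutoffs of around 0.1 Hz or less. Many would have to start near the cutoff for this to matter, and using the baseline electrode set on both days removes the issue. Spike detection thresholds should likewise barely move, because at these rates spikes occupy too little of the trace to affect a robust noise estimate.

The treated organoids should therefore have normalized values of about 0.5 and the controls about 1.0, with modest scatter around each. The treated mean will be about half the control mean, a 50% reduction, and the unequal group sizes do not alter that expectation.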